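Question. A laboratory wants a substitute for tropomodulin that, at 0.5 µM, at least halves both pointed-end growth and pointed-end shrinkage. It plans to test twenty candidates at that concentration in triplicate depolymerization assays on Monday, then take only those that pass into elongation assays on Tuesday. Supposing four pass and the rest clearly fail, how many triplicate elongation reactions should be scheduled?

Model answer. Candidates are being eliminated on one direction of a reversible process, which is risky whenever failure there is taken to mean failure in the other. Some cappers barely slow subunit loss at concentrations that strongly block addition, so the sixteen rejects may well include excellent growth inhibitors.

The specification, however, demands both activities at 0.5 µM. A protein that fails on shrinkage is unsuitable whatever it does to growth, and no elongation result could reinstate it.

The staged plan therefore stands. Tuesday needs the four survivors, a tropomodulin reference and a control without pointed-end capper. Six conditions in triplicate make eighteen reactions, with each test protein at 0.5 µM and a pass defined as an initial slope no more than half the control's.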